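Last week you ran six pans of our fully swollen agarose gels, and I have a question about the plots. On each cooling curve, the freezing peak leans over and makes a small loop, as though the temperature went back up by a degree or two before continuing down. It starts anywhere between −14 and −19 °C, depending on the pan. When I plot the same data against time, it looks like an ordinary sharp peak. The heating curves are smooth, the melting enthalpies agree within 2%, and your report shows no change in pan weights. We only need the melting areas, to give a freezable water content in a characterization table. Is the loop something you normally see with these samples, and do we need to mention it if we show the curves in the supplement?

Yes, the loop is normal for gels this wet, and your melting areas are unaffected. The water supercools, then freezes so suddenly that heat is released faster than the instrument can remove it. The sample briefly warms, which is called recalescence, so the curve doubles back against temperature but looks ordinary against time. Nucleation is random, which explains the onsets between −14 and −19 °C.

With smooth melts, enthalpies within 2% and stable pan weights, nothing needs rerunning. For the write-up:

- Plot the cooling curves against time, or show just the heating curves, since those supply your numbers.
- If you show the loops, leave them unsmoothed and add a caption such as, "Loops in the cooling curves arise from self-heating during freezing of supercooled water; freezable water was determined from the melting endotherms."
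- State the heating rate, the heat of fusion used (usually 334 J/g), and whether the result is per gram of gel, dry agarose or total water.

Expect nearly all the water to be freezable in swollen agarose. I would avoid deriving a bound water figure by subtraction, since it could be comparable to your 2% scatter.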